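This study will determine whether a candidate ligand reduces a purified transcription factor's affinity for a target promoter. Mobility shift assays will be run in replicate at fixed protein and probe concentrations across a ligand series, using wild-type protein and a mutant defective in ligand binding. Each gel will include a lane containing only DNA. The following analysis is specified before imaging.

The primary endpoint will be Kd with ligand divided by Kd without it, measured in cleared solution. Free probe alone is insufficient because it also rises when a ligand prevents nonspecific precipitation. The mutant would be unresponsive under either mechanism.

We will first check specificity against unrelated DNA of similar length. Free probe (F), discrete complex (C), wells (W), and smear will then be divided by the DNA-only lane's total, with missing signal defined as 1 − F − C − W − smear. Gains in F at the expense of C will support release. Gains from well or missing signal will suggest solubilization.

Because the prevalence of this problem is unknown, we will test both proteins, with and without DNA and ligand, for cloudiness and signal loss on centrifugation.

Full thermophoresis titrations of spun samples will compare no ligand, saturating ligand, and a nonbinding analogue. Substantial spin losses will prompt lower protein concentrations or adjusted salt or detergent. We will conclude that binding weakens only if the change clearly exceeds replicate uncertainty and the analogue's effect. A null result will not exclude cellular regulation through other sites or partners.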